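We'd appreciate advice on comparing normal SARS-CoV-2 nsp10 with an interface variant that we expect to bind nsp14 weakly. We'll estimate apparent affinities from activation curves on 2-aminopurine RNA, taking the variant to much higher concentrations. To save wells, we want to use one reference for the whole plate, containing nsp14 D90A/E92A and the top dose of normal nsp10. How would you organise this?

Make the shared reference RNA in buffer. Your proposed well may have activity of its own, and subtracting it could erase the weak variant's lowest points and skew the comparison. A slow, nsp10-dependent increase on this substrate is known for one D90A/E92A preparation at minimum. The picture across labs is mixed, as FRET and gel measurements elsewhere reveal no activity.

Begin with a pilot plate. Purify the nsp14 mutant and both nsp10 proteins independently, then test each alone at its highest planned concentration. Alongside them, run the mutant with each nsp10, the wild-type complex and the buffer reference. Collect data far past the wild-type plateau.

Look hardest at the concentrated nsp10 variant. RNase in that stock would increase with every addition and could pass for activation. Repurify any protein whose solo signal approaches that of its mixture. If a rise appears only in combination, hold off crediting D90A/E92A until it recurs with new protein from equipment kept entirely away from wild-type nsp14.

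Once the single-protein wells are quiet, run both titrations and fit them against the buffer reference.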